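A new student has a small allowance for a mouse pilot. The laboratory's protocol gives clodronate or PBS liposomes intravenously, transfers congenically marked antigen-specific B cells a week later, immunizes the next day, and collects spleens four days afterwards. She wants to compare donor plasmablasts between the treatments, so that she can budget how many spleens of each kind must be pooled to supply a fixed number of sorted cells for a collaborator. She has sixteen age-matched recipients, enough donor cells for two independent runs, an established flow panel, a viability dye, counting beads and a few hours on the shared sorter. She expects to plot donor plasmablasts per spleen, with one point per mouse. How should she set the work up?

The pooling budget depends on how many plasmablasts reach the collection tube, whereas counting beads estimate how many were in the starting suspension. Washes, sorting conflicts and the death of fragile cells could plausibly remove half. The loss may also differ between treatments, since clodronate can change spleen composition and the frequency of the target cells. An accurate plot could therefore still leave the collaborator well short.

Sorting every spleen completely is unrealistic. A spleen holds roughly 100 million cells, which takes nearly three hours at 10,000 events per second. Three percent of a spleen takes about five minutes, however, so sixteen such portions would fit into two to three hours with changeovers. If donor plasmablasts are around 0.1 percent of cells, each portion would contain about 3,000, enough for a useful recovery estimate, although that frequency is a guess until the first run.

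Other concerns carry less weight. Direct drug toxicity to donor cells is unlikely a week after dosing, because liposomes and released clodronate clear much sooner. Uneven macrophage repopulation would complicate a mechanistic claim, but it does not undermine a yield estimate for this same protocol. Differences between donor preparations are handled by including both treatments in each run, and with mouse-to-mouse variation of around 40 percent, eight per group gives a standard error near 15 percent.

She should perform two independent runs of four clodronate and four PBS mice, randomly assigned, and obtain bead-based totals as intended. She should also sort a measured fraction of each spleen using the collaborator's intended gates and settings, then recount live plasmablasts in the collection tube with beads. Scaled to the whole spleen and plotted per mouse, those recovered counts should set the pool sizes, using a yield towards the low end of each treatment's range.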